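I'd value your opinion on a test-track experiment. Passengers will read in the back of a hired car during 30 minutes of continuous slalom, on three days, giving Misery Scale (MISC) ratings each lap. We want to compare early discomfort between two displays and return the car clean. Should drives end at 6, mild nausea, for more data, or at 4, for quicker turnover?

Going to 6 treats the remainder of a rating scale as stopping distance. But labels arranged by severity carry no timetable, and the last few may be crossed in moments. Your passenger might get from mild nausea to vomiting within a lap, so the protection could be much less than it looks.

Under sustained fore-aft oscillation without vision, roughly one in four repeat participants retches or vomits within 30 seconds of reaching 6. That is imprecise and unexplained, and for cars it is only grounds for suspicion.

Since early discomfort is your subject, finish at 4 or higher instead of gambling on time after nausea begins. Have passengers report changes mid-lap, and stop even if they have seemed steady. The lower limit is unproven, so carry bags, disclose the risk, and run pilot drives that count episodes after parking too.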